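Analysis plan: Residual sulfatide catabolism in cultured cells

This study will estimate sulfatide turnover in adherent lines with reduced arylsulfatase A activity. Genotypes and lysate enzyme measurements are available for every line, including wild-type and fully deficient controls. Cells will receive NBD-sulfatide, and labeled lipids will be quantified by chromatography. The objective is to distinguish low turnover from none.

**Primary outcome.** Turnover will be measured from fluorescent products in the chase medium. These are largely exported, so cell extracts alone would bias estimates downward.

**Loading.** Conventional albumin complexes limit sensitivity. Being anionic, sulfatide suits DNA-style delivery, which raises uptake about three- to fourfold. Subconfluent cultures will therefore receive, per 35 mm dish, 5 nmol NBD-sulfatide in 1.5 µL methanol combined with 1.5 µL FuGENE HD. A 6-hour pulse at 37 °C, a wash and an 18-hour chase will follow, without phenol red.

**Quantification.** Medium will be loaded onto conditioned C18 columns, which will be washed with 4 mM HCl and eluted with chloroform/methanol (1:1). Dried eluates will be redissolved for TLC in chloroform/methanol/acetic acid (190:9:1) and scanned at 473 nm excitation and 537 nm emission. Galactosylceramide and fatty acid will be identified against standards and reported separately, since fatty acid can arise without arylsulfatase A.

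**Validation.** The uptake advantage may not generalize across cell types. A pilot alongside albumin will assess viability and cell-associated substrate per milligram of protein. Microscopy will check that label reaches perinuclear vesicles.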